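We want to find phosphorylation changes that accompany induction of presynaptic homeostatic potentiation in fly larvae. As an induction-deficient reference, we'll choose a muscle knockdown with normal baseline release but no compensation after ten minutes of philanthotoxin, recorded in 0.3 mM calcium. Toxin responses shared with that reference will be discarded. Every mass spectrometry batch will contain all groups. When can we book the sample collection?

Batch effects would be most people's worry, but your balanced runs deal with those. The schedule depends more on your reference, which earns its label under just one condition. Something tested outside its working range can look incapable when it is merely ill suited to the test. Some fly strains die early in sealed microplates changed weekly, probably through condensation, so a sensitivity to housing passes for faster ageing.

In your case, sensitivity to recording calcium could pass for failed induction. If the reference induces normally, your subtraction could discard the very signals you want.

Potentiation that is wholly absent at 0.3 mM can appear at the physiological 1.5 mM, even in muscle knockdowns with normal baseline release. Nobody knows why, and some mutants fail at both, so book rig time first. Voltage-clamp knockdown and control muscles at 1.5 mM, with and without toxin, keeping magnesium fixed. Also incubate with toxin at 0.3 mM and record immediately after switching to 1.5 mM. If quantal content doubles as miniatures halve, induction is probably intact and you need another reference. Book the collection once a line fails throughout, and even then label it potentiation-deficient, since the failing stage remains unidentified.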